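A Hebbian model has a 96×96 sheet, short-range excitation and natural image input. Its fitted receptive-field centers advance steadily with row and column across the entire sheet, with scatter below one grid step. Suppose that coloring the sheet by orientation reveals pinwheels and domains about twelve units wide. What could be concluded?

The inference runs from a model's own coordinates to a claim about cortex. It fails when units far apart on the sheet view the same location, because their domains then overlap in the image. This is how topographic ICA, with merely local retinotopy, shows pinwheels on its grid while being salt-and-pepper in visual space.

Here, however, the fitted centers are in order from edge to edge, and their scatter is a small fraction of a domain's width. Moving each unit to its center would give essentially the same picture at another scale.

We could conclude that the model has orientation domains in visual space too. Since smooth global retinotopy is established, measure domain spacing and pinwheel density directly on the sheet, and compare them with primate values.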